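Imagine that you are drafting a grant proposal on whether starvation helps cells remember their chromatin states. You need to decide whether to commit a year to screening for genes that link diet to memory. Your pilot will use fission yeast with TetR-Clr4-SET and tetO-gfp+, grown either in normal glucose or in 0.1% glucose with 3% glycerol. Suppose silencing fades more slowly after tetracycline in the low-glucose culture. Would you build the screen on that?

Before you spend that year, look at the cells that have not yet seen tetracycline. Low glucose lowers Epe1 and increases silencing outside the mating-type boundary, so you might expect it to behave like an epe1 deletion. At this reporter, however, it weakens silencing before the memory test even begins.

So run the two cultures together before release, with one set of cytometer settings and one size gate, and overlay their GFP distributions. A reproducible shift toward brighter cells in low glucose tells you that the starting states are unequal. You can divide by the initial off fraction and get tidy curves, but you will have changed only the scale, and the chromatin will still have been different.

What about that slower fading? These cells also appear to grow more slowly, and replication dilutes histone marks, so it could reflect better memory or simply fewer divisions. Your screen would carry that ambiguity into every hit. Put the starting defect in the proposal as a finding, describe inheritance as an open question, and don't base the screen on this curve.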